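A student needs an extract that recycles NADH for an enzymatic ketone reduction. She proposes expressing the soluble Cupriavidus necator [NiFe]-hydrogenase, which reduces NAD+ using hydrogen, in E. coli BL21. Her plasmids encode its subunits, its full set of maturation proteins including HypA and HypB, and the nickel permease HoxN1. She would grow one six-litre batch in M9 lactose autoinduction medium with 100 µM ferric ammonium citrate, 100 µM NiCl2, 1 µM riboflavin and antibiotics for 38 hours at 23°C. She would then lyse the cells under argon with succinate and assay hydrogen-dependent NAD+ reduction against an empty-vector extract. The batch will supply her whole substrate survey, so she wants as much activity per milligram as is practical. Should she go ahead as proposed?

Her result will be NADH formed per minute per milligram of extract protein. To contribute, each hydrogenase must be expressed, receive its iron centre and nickel, be processed and assembled, and survive lysis. She could therefore make plenty of subunit and get little activity, and the empty-vector comparison would show only that some enzyme works.

Missing maturation machinery is an unlikely problem, since she supplies the full set. Slow expression at 23°C favours assembly, iron and riboflavin support the cofactors, and argon with succinate should limit oxidative damage during lysis. Host background is covered by her control. I would leave all of that alone.

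That leaves nickel delivery. BL21 is known to handle hydrogenase metal supply poorly, partly because defective FNR regulation weakens its own nickel uptake. Generous nickel is a usual remedy, which makes 100 µM look sensible. But she has already addressed that defect with HoxN1, a high-affinity permease, and she is using M9, which lacks the amino acids and peptides that bind much of the nickel in rich broth. The same nominal dose could therefore put far more nickel inside her cells. Excess nickel disturbs iron metabolism and occupies other metals' sites, while this enzyme needs several iron-sulfur clusters to carry electrons from hydrogen to NAD+. More nickel could thus mean less activity, even in a culture that grows acceptably, though other labs' results on this are mixed and the best dose varies between hydrogenase systems.

Could the medium protect her? Citrate will bind some nickel, and HoxN1 is a low-capacity transporter, so harm is not certain. However, even 100 milligrams of enzyme per litre needs less than 1 µM nickel. She is supplying over a hundred times that, with little obvious benefit and her whole survey depending on one batch.

I think the risk is substantial enough to delay the six litres by a few days. She should grow small cultures of the complete strain at 0.1, 1, 10, 30 and 100 µM NiCl2, otherwise as proposed, and scale up whichever gives the highest activity per milligram with adequate biomass. I expect, with moderate confidence, that it will be well below 100 µM.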